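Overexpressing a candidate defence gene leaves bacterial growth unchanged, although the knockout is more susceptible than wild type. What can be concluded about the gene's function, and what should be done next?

The gene appears to be required for full resistance, but extra expression, if it persists during infection, is not sufficient to increase resistance under these conditions. That is a common combination. The native amount may already be enough, or the protein may need activation or a partner that is limiting.

The priority is to confirm that losing this gene causes the susceptibility, using a second independent allele or complementation with a genomic copy under its own promoter. Also cross the overexpression construct into the knockout. Rescue would show that it makes functional protein. Failure would suggest silencing, an interfering tag or, if the genomic copy also fails, another mutation.

Meanwhile, check total transcript and protein (native plus transgenic) in two or three independent overexpression lines against wild type. Use mock and infected leaves, at 14 to 20 hours and when you count bacteria. Infection can induce the native gene enough to erase the transcript advantage, and 35S output may fall, hold steady or rise in Pseudomonas-infiltrated leaves. Results vary between labs, so check your own lines.

If both stay above infected wild type, ask whether the assay could reveal a benefit, since a heavy inoculum can overwhelm a modest one. For Pseudomonas in Arabidopsis, infiltrate at about OD600 0.0002 and count on days zero and three. Try spraying too, because infiltration bypasses stomatal defence.

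If growth is still unchanged, report that and pursue the mechanism in the knockout. The flg22-induced oxidative burst, PR1 induction and growth of an avirulent strain will help place the defect in pattern-triggered, salicylic acid or effector-triggered defence.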